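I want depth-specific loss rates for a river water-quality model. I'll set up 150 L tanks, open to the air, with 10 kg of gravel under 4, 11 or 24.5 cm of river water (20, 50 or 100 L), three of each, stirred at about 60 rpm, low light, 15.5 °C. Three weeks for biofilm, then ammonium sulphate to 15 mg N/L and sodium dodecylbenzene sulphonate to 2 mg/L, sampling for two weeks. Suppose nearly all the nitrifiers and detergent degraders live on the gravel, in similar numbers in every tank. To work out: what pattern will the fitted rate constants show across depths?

Similar populations on the gravel provide similar removal capacity in every tank, but that capacity acts on 20, 50 or 100 L. Concentration therefore falls at a rate inversely proportional to volume, whether the kinetics are zero or first order.

Oxygen shortage could exaggerate this trend. Nitrifying 15 mg N/L requires about 69 mg/L of oxygen, so reaeration is essential. However, even complete conversion in the deepest tank needs only about 7 g, or roughly 1.2 g/m² daily over two weeks across 0.4 m². A gently stirred surface can supply roughly 5 to 10 g/m² daily at full deficit. Similar populations and surface areas also mean similar demand and supply across depths, so oxygen is unlikely to control the pattern.

Growth after spiking could narrow the differences, because deeper tanks contain more total substrate. Erasing them would require about five times the active biomass, contrary to the assumption of similar numbers.

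The fitted constants for both ammonium and detergent should therefore decrease with depth, at roughly 5:2:1 for 4, 11 and 24.5 cm, which is close to inverse proportionality with depth. Multiplying each by water volume per bed area should give an approximately common value for each compound, suitable for the river model.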